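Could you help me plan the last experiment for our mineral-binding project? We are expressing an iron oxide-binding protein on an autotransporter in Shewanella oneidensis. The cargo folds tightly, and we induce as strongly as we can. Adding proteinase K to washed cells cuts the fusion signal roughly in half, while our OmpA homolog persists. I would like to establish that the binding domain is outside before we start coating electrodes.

Your only integrity control is membrane-anchored, although overproduced, folded cargo can make envelopes leak. In E. coli, OmpA can survive while soluble periplasmic protein nearly halves, which would explain your whole signal. Whether Shewanella does this needs testing directly.

First, measure a protease-sensitive soluble periplasmic marker, such as SurA, in the same induced samples. Next, compare treated-to-mock ratios across replicates, accepting exposure only if the fusion's ratio is clearly below the marker's. Finally, confirm with antibody staining of unpermeabilized cells, using known surface and periplasmic controls, before coating anything.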